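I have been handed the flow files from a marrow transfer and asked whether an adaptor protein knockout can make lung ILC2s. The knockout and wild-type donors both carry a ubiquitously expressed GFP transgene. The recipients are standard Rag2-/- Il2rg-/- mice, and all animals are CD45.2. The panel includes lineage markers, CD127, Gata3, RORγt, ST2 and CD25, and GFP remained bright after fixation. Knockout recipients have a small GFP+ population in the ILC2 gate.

A rushed verdict that the shared CD45.2 allele makes these files uninterpretable would throw away a sound experiment. I do remember why that pairing can cause trouble. Hosts of this strain may keep a few immature Lineage- CD127+ lung cells, some Gata3-high, and with an unmarked graft these can be mistaken for donor progeny. Experience is mixed across labs, so with unmarked donors I would check untransplanted animals from our colony.

These donors carry GFP, though, and the recipients do not. The signal survived fixation, so each cell's origin is already recorded. Any leftover host cells fall outside the GFP+ gate, and I need no additional cohort to assign even a small population.

I will run the normal analysis. I will select live GFP+ singlets, then Lineage- CD127+ Gata3-high RORγt- cells, and read ST2 and CD25 to establish maturity. Next I will compare frequencies and totals per lung between genotypes, with GFP+ B and T cells showing how well each graft took. If the knockout cells bear both maturity markers, I will report that this marrow makes ILC2s.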